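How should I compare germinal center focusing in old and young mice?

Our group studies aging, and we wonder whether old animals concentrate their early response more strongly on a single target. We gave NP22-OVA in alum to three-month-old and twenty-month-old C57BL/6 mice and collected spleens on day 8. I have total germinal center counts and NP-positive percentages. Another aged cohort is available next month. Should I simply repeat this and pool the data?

Cut the hapten density until NP and OVA binders share the germinal center, and use two conjugates with opposite winners. Once loading reaches about 17, avidity reduces OVA binders to a couple of percent or less. Extra focusing then has nowhere to show, so more mice, or chimeras of old and young marrow given that antigen, could easily miss it.

To make the series, add 100 mM NP-OSu in DMSO to 10 mg/mL OVA in pH 8 carbonate buffer at roughly one, five and ten moles per mole. Leave it overnight at room temperature, spin out any precipitate and dialyze against PBS. Loading is approximately (A430/4230)/(A280/30590). You want about 3 for an OVA lead and about 9 for an NP lead.

Try each batch in young mice before spending your aged ones. Inject 100 µg intraperitoneally, mixed 1:1 with alum, and confirm on day 8 that the lead switches and both populations are clear. Then run both ages with each chosen conjugate.

Make tetramers fresh by incubating OVA bearing about one biotin per molecule with streptavidin-PE, at a 4.1:1 molar ratio, for two hours on ice. Stain one tube with these and another with NP-PE, gating live B220+ Fas+ GL7+ cells.

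For every mouse, calculate OVA/NP with the light conjugate or NP/OVA with the heavier one. If age sharpens dominance, both ratios should rise. If old mice favor the same target both times, suspect their repertoire or something specific to that antigen. Show the two frequencies, their sum and total germinal center size as well.

Finally, compare naive precursors, measure serum IgG1 to both targets, and use ELISA to verify that coupling has spared OVA epitopes. The design has support from only one gene at day 8, so confirm any age effect independently. It will not establish a B cell-intrinsic cause or tell you about sequence diversity or later selection.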